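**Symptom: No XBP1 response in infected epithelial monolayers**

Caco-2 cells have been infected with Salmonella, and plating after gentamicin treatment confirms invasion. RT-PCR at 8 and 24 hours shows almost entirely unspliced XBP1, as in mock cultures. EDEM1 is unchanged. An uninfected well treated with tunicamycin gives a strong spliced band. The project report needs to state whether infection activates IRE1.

The usual approach is to read absent splicing as an inactive sensor, but splicing takes two enzymes. IRE1 cuts the transcript and RTCB rejoins it. During infection, RTCB can fall and splicing can stay flat while phosphorylated IRE1 signals through TRAF2 to JNK. EDEM1 depends on spliced XBP1, so it adds no independent evidence, and the tunicamycin well shows only that uninfected cells can splice.

**Remedy**

1. Harvest RNA and protein from infected and mock wells at about 1, 4, 8 and 20–24 hours, using phosphatase inhibitors for the protein. The first harvest matters because phosphorylation can appear early and then decline. BiP is too late and nonspecific to substitute.
2. Make the decisive measurement by blotting phospho-IRE1 (Ser724) and total IRE1. Calculate (infected phospho/total) ÷ (time-matched mock phospho/total). Confirm the band by knockdown, and set a threshold from replicate variation.
3. Measure RTCB protein, splicing and phospho/total JNK at the same times.
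4. Because JNK has other activators, compare independent IRE1 siRNAs, 0.5 µM KIRA6 and 25 µM 4µ8C. Kinase signalling should weaken with knockdown or KIRA6 but survive the RNase inhibitor 4µ8C. Never rely on KIRA6 alone, since it also suppresses the RNase and has off-target effects.
5. If phosphorylation and splicing disagree, consider giving infected cells tunicamycin to test their splicing capacity, and sorting them from bystanders.

**Interpretation at each time**

- A reproducible phosphorylation increase, ideally with IRE1-dependent signalling, means IRE1 is active. State splicing separately.
- Increased IRE1-dependent splicing means the RNase is active.
- Two flat readouts with working controls mean no detectable activation.
- Flat splicing alone leaves the status undetermined.

RTCB loss is a plausible but unproven cause, and phosphorylation does not establish RNA cleavage. Reports from other laboratories are mixed, so check for the mismatch in your own monolayers.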